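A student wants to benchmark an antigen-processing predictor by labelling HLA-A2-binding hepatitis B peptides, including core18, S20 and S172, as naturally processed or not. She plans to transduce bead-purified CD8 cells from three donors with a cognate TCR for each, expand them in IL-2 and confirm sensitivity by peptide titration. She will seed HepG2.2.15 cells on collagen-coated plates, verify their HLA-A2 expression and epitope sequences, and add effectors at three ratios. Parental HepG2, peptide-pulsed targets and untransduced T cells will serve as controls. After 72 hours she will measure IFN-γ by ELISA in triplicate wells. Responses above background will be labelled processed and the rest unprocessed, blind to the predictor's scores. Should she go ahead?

A response here requires the protein to be made, the peptide to be processed and displayed, and the T cells to detect it, so I need to consider positive and negative labels separately. Alloreactivity or TCR mispairing could give false positives, but parental HepG2 and untransduced cells cover those reasonably well. Sequence mismatch and HLA-A2 loss are checked directly. IFN-γ could alter processing over 72 hours, although that would mostly amplify recognition already under way. I would largely trust the positives.

For negatives, I wonder how well pulsed targets stand in for cells making their own antigen. Pulsing loads surface HLA directly, bypassing protein supply as well as processing. Titration will expose a weak TCR, but it cannot say whether the line makes enough source protein to reach that TCR's threshold. This would not even out across the panel, because core, envelope, polymerase and X differ in abundance and turnover, and each peptide is read by a different receptor. A correctly processed peptide from a scarce protein could therefore stay silent while every control passes.

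That matters for a benchmark, since the predictor would be penalized for correct calls in a pattern reflecting antigen supply and receptor sensitivity. Raising the effector ratio would do little if each target displays too few complexes. Separating these explanations requires supplying the antigen from inside the cell.

I would have her go ahead with one change: treat nonresponders as unresolved until retested in HepG2 strongly expressing the full source protein, alongside a construct delivering the exact peptide into the endoplasmic reticulum. Recognition of the full protein supports processing, flagged as requiring higher expression. Recognition of only the minimal construct supports poor processing, and recognition of neither should exclude the peptide from scoring. I am fairly confident the original rule risks false negatives, though unsure how many.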